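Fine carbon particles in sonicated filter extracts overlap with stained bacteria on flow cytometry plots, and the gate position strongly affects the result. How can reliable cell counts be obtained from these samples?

Set the gate using controls, and reduce the fines until its exact position hardly matters. Stain with SYBR Green I at 1× for about 15 minutes at 37 °C, trigger on green fluorescence, and plot green against red. Carbon scatters strongly but fluoresces little, so scatter alone separates it poorly.

Run an unstained extract, a stained extract of cell-free carbon sonicated identically, and a carbon-free cell suspension. Fix one gate from these and subtract the carbon blank. Then spike known numbers of cells into an extract, since carbon adsorbs dye and can dim cells out of the gate. If recovery is poor, dilute tenfold before staining or try more dye. Counts should scale with dilution.

To generate fewer fines, use several short bath sonications, collecting the liquid and adding fresh buffer each time. Let the pooled extract settle for a few minutes, or spin it at about 100 × g for one minute. If overlap persists, centrifuge over a Nycodenz cushion of about 1.3 g/mL and collect the cells above it. Each cleanup loses cells attached to fines, so check the pellet as well.

Confirm a few samples by epifluorescence microscopy, and report how much a small gate shift changes the count. If that rivals your treatment differences, use ATP or 16S qPCR instead, with spiked recovery controls.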